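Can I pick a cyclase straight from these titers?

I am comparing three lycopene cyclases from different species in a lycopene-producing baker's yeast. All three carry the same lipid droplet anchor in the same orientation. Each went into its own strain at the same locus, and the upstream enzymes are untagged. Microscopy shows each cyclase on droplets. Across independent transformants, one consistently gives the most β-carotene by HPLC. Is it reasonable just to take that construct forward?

Best answer: Titers like these arise from how much working enzyme a cell holds, how well that enzyme reaches its substrate, and how well the culture grows. When several engineered proteins are anchored in the same cell, they also appear to compete for droplet surface. A good enzyme can then look poor, and the group can yield less than its best member anchored alone.

Your cyclases are in separate strains, with no other anchored pathway enzymes, so they cannot take space from each other. The straightforward ranking holds.

Check that harvest times and extraction were matched, that growth was similar, and that the lead exceeds the scatter among transformants. Then sequence the winner, freeze a stock and take it forward. You have identified the best construct under these conditions, which is what you need, even if it is not intrinsically the fastest enzyme.

Should you ever anchor a second enzyme in that strain, keep today's winner as a control. Reports on whether sharing droplets lowers yield are mixed, so you would have to measure it.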